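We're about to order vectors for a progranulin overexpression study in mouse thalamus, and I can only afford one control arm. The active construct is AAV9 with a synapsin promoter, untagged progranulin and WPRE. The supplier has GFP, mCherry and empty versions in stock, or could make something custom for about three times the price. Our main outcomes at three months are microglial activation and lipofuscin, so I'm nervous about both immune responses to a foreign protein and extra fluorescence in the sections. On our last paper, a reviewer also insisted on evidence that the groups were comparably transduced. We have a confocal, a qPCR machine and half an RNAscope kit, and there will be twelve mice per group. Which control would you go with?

I'd use the stock empty vector, provided it has the same AAV9 capsid, synapsin promoter and WPRE. GFP and mCherry can both provoke immune responses and overlap with lipofuscin fluorescence, and mCherry also accumulates in lysosomes.

1. Ask for the map, endotoxin level and full-to-empty capsid ratio. Have both vectors purified and titred the same way, ideally by ddPCR, then match dose and volume.
2. Show comparable transduction by WPRE qPCR on thalamic DNA, normalised to a single-copy gene such as Tfrc. With bilateral injections, you can freeze one side and fix the other, getting both readouts from all twelve mice.
3. Use the RNAscope kit to map spread, outlining the territory containing WPRE-labelled cells. Don't compare intensity or positive-pixel area between groups. An empty cassette can give weaker, more punctate signal at equal delivery, probably because RNA without an open reading frame stays nuclear or decays faster.
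4. Pilot two or three mice per vector for three to four weeks, checking genome copies, progranulin and Iba1. Check your empty vector's WPRE pattern too, and set a threshold against uninjected tissue that catches single dots. In the main study, reserve unstained sections for lipofuscin.

The empty vector won't control for the burden of making extra protein, so acknowledge that in the paper. I'd pay for a custom, length-matched noncoding control only if the stock version lacks the matching elements or its preparation is much richer in empty capsids.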